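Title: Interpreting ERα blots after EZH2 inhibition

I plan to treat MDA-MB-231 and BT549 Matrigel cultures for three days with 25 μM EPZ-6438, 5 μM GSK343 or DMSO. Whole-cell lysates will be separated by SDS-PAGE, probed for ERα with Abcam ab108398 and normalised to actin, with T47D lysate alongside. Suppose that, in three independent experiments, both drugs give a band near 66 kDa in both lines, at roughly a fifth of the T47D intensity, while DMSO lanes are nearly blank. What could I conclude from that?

Let's suppose we reported ERα re-expression and were wrong, despite good actin and T47D lanes. What would those controls have missed? T47D shows that the antibody detects ERα, but cannot identify the band in another line, so we could have a cross-reacting protein. However, a constitutive one would appear with DMSO too. We would need an impostor of the right size, strongly induced by both drugs in both lines. That is possible, but less likely than derepression of ESR1 by inhibitors of a silencing enzyme.

Could we instead be seeing albumin, also near 66 kDa, carried over with the Matrigel? All the cultures share that material. To go from nearly blank to a clear band, we would need much more carryover per cell in every treated sample, which is unlikely with comparable harvesting and loading.

So we can reasonably conclude that both inhibitors induce ERα protein in these two lines under these conditions, giving roughly a fifth of the T47D signal. Their agreement supports EZH2 as the target, although the doses are high and the compounds share a pyridone core. Loss of the band after ESR1 knockdown would settle its identity. We would need oestrogen-response experiments before claiming a functional receptor or restored endocrine sensitivity.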